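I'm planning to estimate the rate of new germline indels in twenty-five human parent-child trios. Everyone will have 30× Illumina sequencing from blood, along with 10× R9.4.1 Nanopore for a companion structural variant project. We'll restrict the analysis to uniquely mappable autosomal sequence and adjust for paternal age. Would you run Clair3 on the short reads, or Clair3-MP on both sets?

The choice turns on whether a second, shakier witness improves on one who is already reliable. Extra testimony helps where the first is uncertain, but elsewhere it can cast doubt on correct answers. Searches for rare events are particularly exposed, because a slight rise in error can swamp the true count.

Your shaky witness is the shallow Nanopore set, with its inconsistent repeat lengths. A false indel in a child, or a missed one in a parent, looks like a new mutation. Both would tend to inflate your rate. You are also excluding the poorly mappable regions where long reads contribute most.

I'd use Clair3 on the short reads. Feeding in 10× R9.4.1 alongside 30× Illumina can raise overall error about threefold, with indels faring worst, even if the network learned from that combination. Joint calling suits Illumina depths below roughly 15×, or SNP and duplication work with about 30× Nanopore.

The penalty isn't consistent across laboratories, so try both routes on a truth sample withheld from training and thinned to your coverage. Score indels within your analysis regions, looking separately at repeats, and change course only if joint calling reduces their error.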